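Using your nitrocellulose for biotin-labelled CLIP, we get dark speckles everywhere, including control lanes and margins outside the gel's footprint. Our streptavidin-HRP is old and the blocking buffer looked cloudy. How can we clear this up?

The speckles are most likely particles from the cloudy blocker or aggregates in the old streptavidin-HRP. Spots outside the gel's footprint point away from your samples, and I'd replace both reagents.

- Make fresh blocker, such as 3% biotin-free BSA in TBST, dissolve it fully and filter it at 0.2 or 0.45 µm. Avoid milk, which contains biotin, and azide, which inhibits HRP. If you use a kit blocker that precipitates in the cold, warm it to 37 to 50°C until clear.
- Spin the conjugate at top speed in a cold microfuge for 10 minutes and pipette from the top. Use the recommended dilution, often around 1:10,000 for a 1 mg/ml stock, although kit conjugates differ greatly.
- Use clean trays and fresh wash buffer, keep the membrane wet and moving, and wash at least four times for five minutes.

Before using more sample, process blank membrane strips with the four combinations of old and new blocker and conjugate, plus one with substrate alone. That identifies the culprit in an afternoon. If fresh reagents still speckle, clean the trays and forceps and try another membrane lot, contacting the supplier if only one lot does it.

Extra washing may improve your existing blot, but stuck aggregates rarely come off, so rerun it if the spots cover your lanes.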